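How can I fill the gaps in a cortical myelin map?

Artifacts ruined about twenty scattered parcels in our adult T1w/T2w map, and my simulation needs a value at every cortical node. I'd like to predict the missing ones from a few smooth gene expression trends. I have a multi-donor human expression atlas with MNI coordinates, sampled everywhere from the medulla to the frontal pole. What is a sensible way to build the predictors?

Best answer: Build them from the full atlas, medulla included, even though every node is cortical. Training on cortex alone gives you only modest expression differences to work with. Contrasts among structures can pin down long spatial axes whose cortical portions track myelin better, and your imputed values depend on those axes.

Remove donor offsets without normalizing structures separately. Run partial least squares with centered expression as input and standardized (|x|, y, z) as output, cross-validating the number of components (expect around three). Refit and score all samples. Only then keep the cortical ones, interpolate their scores by distance, and average by parcel. Regress T1w/T2w on all the scores in your intact parcels, and use that equation in the gaps.

The benefit isn't widely replicated, and imputation needs its own check. Hide intact patches resembling your gaps, then compare errors against cortex-trained predictors and plain coordinates. Look carefully at the cortical poles, where expression tends to predict position worst, and flag every filled value as an estimate.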